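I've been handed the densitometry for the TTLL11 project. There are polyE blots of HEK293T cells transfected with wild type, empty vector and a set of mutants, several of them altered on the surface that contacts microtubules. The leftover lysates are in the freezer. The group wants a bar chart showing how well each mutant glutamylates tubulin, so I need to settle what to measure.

My instinct is to take the band just under α and call it β, but polyE can't tell me which protein I'm looking at. TTLL11 also glutamylates something unidentified between the two tubulins in these cells, and binding mutants still modify it. I'd be giving tall bars to defective enzymes. One wide box would inflate them too, and subtracting empty vector can't remove a product of the transfected enzyme.

So I need α and β antibody signals to overlay on polyE. If the bands are crowded, I'll rerun less lysate for longer on a tubulin-separating gel. Then I'll draw three boxes and chart the middle one separately. β is my readout, as the mostly tyrosinated α is a weak substrate.

With unsaturated signals and similar TTLL11 expression, I'll take R as β polyE over total tubulin and plot (R_mutant − R_empty)/(R_wild-type − R_empty).

The extra band is known only from qualitative blots, so I want binding-defective I594W as a check. Its tubulin signal should fade while the middle band stays. If it looks like wild type, I'll question my boxes first.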